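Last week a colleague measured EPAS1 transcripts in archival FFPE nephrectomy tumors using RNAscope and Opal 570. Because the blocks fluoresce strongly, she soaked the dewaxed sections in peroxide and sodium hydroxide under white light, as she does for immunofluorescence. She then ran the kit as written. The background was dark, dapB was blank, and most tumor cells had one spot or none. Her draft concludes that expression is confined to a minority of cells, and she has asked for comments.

The conclusion should wait for a repeat, because the bleach came before hybridization. In that position it impairs staining, probably because alkali degrades RNA before the probes bind. The expected error is too few spots and falsely negative cells, which could explain her result. A blank dapB slide cannot reveal lost signal.

The essential change is to bleach after AMP3 and before any HRP reagent. The finished amplification trees survive well enough to yield countable spots, and no detection enzyme or dye is yet exposed. Bleaching the fully stained slide would put the Opal signal at risk.

She should take fresh sections through these steps.

1. Carry out standard pretreatment with retrieval and protease, leaving the kit's separate peroxide block where it normally falls.
2. Hybridize, then run AMP1, AMP2 and AMP3 with their washes.
3. Dip the slides in PBS and lay them flat in a clear dish of freshly mixed 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS. Set it on a white lightbox for 30 minutes.
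4. Wash well with sterile deionized water and then wash buffer, because carryover could impair HRP.
5. Apply HRP reagent, fluorophore and HRP blocker for each channel used.
6. Add any antibody stain, counterstain and mount.

Before spending more study tissue, she should run PPIB or POLR2A, plus dapB, on adjacent spare sections with and without bleaching. At matched imaging settings, background should drop while positive spots per cell hold and dapB remains essentially empty. Falling counts call for a shorter bleach in the same position. If unbleached spots prove easy to count, she can skip it.

These controls matter because the ordering has only qualitative support and has not been shown to be lossless. The size of the loss from early bleaching is unknown, so no correction factor can rescue her existing counts.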